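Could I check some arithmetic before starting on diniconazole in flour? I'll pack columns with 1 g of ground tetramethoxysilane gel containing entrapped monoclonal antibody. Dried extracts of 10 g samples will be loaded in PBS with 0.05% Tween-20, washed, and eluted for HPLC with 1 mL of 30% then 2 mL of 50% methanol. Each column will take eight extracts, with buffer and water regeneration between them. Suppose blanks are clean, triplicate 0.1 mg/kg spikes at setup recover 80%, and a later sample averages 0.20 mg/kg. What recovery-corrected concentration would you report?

Let me start with the amounts. A 0.1 mg/kg spike in 10 g is 1 µg, of which you get back 0.8 µg. The later sample gives you 2 µg, and dividing by 0.80 implies 2.5 µg in the original flour.

That assumes the recovery measured at setup still applies, so the thing I'd wonder about is wear on the columns. If repeated methanol elution damaged enough antibody, later extracts would recover less than 80%, and the correction would leave you too low.

How likely is that here? Entrapment in silica restricts the antibody's unfolding and keeps it from washing out readily. It sees only a few millilitres of aqueous methanol per cycle, at no more than 50%, before going back into buffer. Eight extracts means at most seven earlier elutions, which is modest use for this sort of column. Losing some binding sites also makes little difference to recovery while the remaining sites are in excess. And the later run itself retained two and a half times as much as you recovered from a spike, so there is no sign of a failing column. I see no grounds for changing the recovery factor.

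With clean blanks there is no background to subtract, so the calculation is 0.20 divided by 0.80. I'd report 0.25 mg/kg, stating that it is corrected for 80% recovery.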